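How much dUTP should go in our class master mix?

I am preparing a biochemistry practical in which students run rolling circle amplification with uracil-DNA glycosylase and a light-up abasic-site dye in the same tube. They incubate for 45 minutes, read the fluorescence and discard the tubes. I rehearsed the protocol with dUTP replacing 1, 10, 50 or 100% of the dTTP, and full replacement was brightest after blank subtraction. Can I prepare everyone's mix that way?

Yes, use full replacement. A quick rehearsal misleads when the real amplification will run for hours. High dUTP fractions can lead for roughly the first 100 minutes and then be overtaken by fractions below about 2%, so the early winner may be wrong for an overnight reaction. Your students finish at 45 minutes, well within the period that favors plentiful uracil, and you compared the mixes at the very time they will be read. Your ranking therefore applies directly. Prepare the mix as rehearsed, along with a dUTP-free blank.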